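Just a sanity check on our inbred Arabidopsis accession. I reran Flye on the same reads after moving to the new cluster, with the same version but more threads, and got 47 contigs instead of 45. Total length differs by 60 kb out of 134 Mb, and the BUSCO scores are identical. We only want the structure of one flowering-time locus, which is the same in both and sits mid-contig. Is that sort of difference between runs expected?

Yes, that is expected, and nothing here suggests a problem. Flye is not fully deterministic when it runs on multiple threads. Small differences in the order in which reads are processed can change the initial draft sequences, and with them a few borderline decisions about repeats and short contigs. Even two runs on the same machine with the same settings can differ slightly.

Your 60 kb difference is less than 0.05% of the assembly. In Arabidopsis, this sort of variation usually involves centromeric satellites, ribosomal DNA arrays or organellar fragments. The identical BUSCO scores fit that picture, and two extra contigs are no reason to think that the new cluster gave you a worse result. Most importantly, your locus has the same structure in both runs and sits well away from the contig ends.

I would keep whichever assembly you have already started working with and use it throughout, because contig names and coordinates won't carry over between runs. Save that FASTA along with the Flye log, which records the version and command. If you ever need repeatable output, Flye has a --deterministic option that makes the initial assembly stage single-threaded, at some cost in speed, but there is no need to rerun it for this project.

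For describing the locus, extract it with 20 to 50 kb on either side and align it to the Col-0 reference with minimap2 or nucmer. A dot plot will show insertions, deletions and inversions clearly. Include the promoter and introns in the comparison, since transposon insertions there account for some natural variation in flowering time. If you make a figure, an IGV view of your reads spanning any structural difference makes good supporting evidence.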